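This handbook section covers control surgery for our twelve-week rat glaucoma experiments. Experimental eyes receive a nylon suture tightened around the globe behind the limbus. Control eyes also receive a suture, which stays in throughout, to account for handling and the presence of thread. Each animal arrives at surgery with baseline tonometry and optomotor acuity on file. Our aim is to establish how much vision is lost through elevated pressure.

1. Thread 8-0 nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus. Use a slipknot with three simple throws, since alternatives are untested.
2. **Leave control loops very loose, standing visibly clear of the conjunctiva once knotted.** Retie any lying flat. Flat loops admit forceps and read normal initially, yet often cause lasting hypertension within three to five weeks, adults included, which hides the experimental effect.
3. Match photographs of pilot eyes that kept normal pressure for five weeks or longer, because evidence is sparse and no clearance is established.
4. Record pressure at two minutes, then weekly in every group until termination, because only follow-up reveals the delayed rise. Take weekly readings awake at one time of day for comparability.
5. Fix acceptance criteria before surgery to prevent biased exclusions. If baselines support it, require at least 80% of control readings below 20 mmHg. Review each trajectory and report rejected eyes.
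6. Budget spare rats, because some loose loops fail and fellow eyes tend to behave alike.
7. Compare acuity against controls as well as baseline, since loose sutures can also reduce it.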